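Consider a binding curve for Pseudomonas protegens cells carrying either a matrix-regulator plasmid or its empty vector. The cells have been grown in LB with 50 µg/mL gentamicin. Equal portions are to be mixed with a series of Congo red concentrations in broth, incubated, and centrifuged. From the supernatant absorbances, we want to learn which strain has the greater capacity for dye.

The usual approach keeps the selective broth and treats all missing dye as bound, but gentamicin can also remove Congo red by precipitating it.

At each concentration, total dye T divides into dissolved dye F, bound dye M, and precipitate P. Absorbance measures only F, so the calculated loss is T − F = M + P.

A cell-free tube containing gentamicin retains T − P₀. Subtracting F from this gives M + P − P₀. Cells may change precipitation, so the last two terms need not cancel, and less dye is available for binding anyway.

The loss is unquantified but could be large. At 40 µg/mL, the dye is about 60 µM, and roughly 100 µM gentamicin carries enough charge in principle to pair with all of it.

We must therefore eliminate P. Select in the overnights, resuspend in antibiotic-free LB, and omit gentamicin from every dilution and control. Confirm that cell-free tubes yield no red pellet. Then M = T × [1 − (S − B)/C], where S, B and C are the supernatant absorbances at 490 nm of the sample, dye-free cells, and matching cell-free dye medium.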